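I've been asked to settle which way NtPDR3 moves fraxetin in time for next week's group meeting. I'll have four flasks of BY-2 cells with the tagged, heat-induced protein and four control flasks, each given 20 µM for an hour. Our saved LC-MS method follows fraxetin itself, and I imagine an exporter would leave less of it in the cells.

That signal comes from whatever fraxetin remains unconjugated, and controls glycosylate over half within the hour. Exporting cells can show more free compound while their glycosides drop about fivefold, so I could easily announce an importer by mistake.

I'll add the glycosides to the method, calibrate them with fraxin, and sum all forms in moles for cells (C) and medium (M). Provided recoveries match, lower C/(C + M) with more outside points to export. I'll present that as likely, and propose checking secretion from silenced plants to strengthen it.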